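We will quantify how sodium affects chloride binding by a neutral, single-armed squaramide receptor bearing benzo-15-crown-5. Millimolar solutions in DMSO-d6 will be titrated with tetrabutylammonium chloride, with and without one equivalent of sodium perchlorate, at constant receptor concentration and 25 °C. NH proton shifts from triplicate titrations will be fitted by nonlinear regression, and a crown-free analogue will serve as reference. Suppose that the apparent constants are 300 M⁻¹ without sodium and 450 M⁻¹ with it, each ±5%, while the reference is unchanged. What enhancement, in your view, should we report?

Before taking the ratio, I would consider whether the counterions contribute, since adding sodium also adds perchlorate. Perchlorate could compete for the squaramide NH groups, but it is a very poor hydrogen-bond acceptor, present at millimolar levels in about 14 M DMSO. It would need a binding constant of tens per molar or more to matter, which is implausible here, and competition would lower the chloride constant. Tetrabutylammonium is too bulky for the crown and is present in both titrations. The unchanged crown-free reference supports dismissing both effects.

Sodium could also pair with free chloride, and the added salt changes the ionic strength. Either effect would have to be substantial to alter a 50% increase, and ion pairing would tend to hide enhancement. Both would also act in the reference titration, so its lack of response indicates that they are small under your conditions.

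Finally, DMSO solvates sodium well, so one equivalent probably leaves many of the crowns empty. The constant with sodium therefore averages over free and sodium-bound receptor. A fully loaded receptor might bind chloride considerably more strongly, but this limits only how far you generalise the number. It does not undermine the comparison you made.

I would report a 1.5-fold enhancement in apparent chloride affinity, or 1.5 ± 0.1 if the two 5% errors are independent. That is an increase of about 50%, corresponding to roughly 1.0 kJ/mol of additional binding free energy at 25 °C. State the receptor concentration and that the value applies to one equivalent of sodium perchlorate in DMSO-d6. Together with the unchanged reference, it supports modest positive cooperativity arising from sodium binding at the crown.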